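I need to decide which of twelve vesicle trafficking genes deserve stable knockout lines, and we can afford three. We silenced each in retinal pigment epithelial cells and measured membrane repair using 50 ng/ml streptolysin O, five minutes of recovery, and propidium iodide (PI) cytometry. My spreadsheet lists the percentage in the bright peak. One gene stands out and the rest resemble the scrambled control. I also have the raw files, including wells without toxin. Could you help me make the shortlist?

Hold off on discarding the other eleven. Your spreadsheet ranks outright failure, whereas a knockdown may merely weaken repair. Partly resealed cells take in a little PI, probably through a few remaining pores, and fall on the "repaired" side of the valley. Your gentle dose and long recovery could also erase a real delay. The first three steps below matter most.

1. Reopen the raw files and overlay each knockdown on its own no-toxin well. Look for a dim peak that has moved right, or for events between the peaks.
2. Set the threshold at the 99th percentile of that no-toxin peak, leaving out already dead cells. Use it unchanged for every dose within a run.
3. Retest all twelve and the scrambled control, because regating cannot reveal cells that have already caught up. Bind 0, 50, 100, 200 and 300 ng/ml on ice for five minutes, adjusting for your batch. Allow one to two minutes at 37 °C with calcium, then return to ice. Include a five-minute arm to separate slow repair from persistent failure.
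4. Stain the chilled cells with PI for five minutes. Adding it earlier would label cells that go on to reseal.
5. Calculate incomplete resealing as 100 × (P − P₀)/(100 − P₀), taking P as the percentage over threshold with toxin and P₀ as that without.
6. Run calcium-free wells, including a nonsaturating dose, to identify knockdowns that simply get wounded more. Use their permeabilized peak to define bright, and tabulate intermediate and bright cells separately.
7. Rank genes by their reproducible excess over scrambled cells, at doses where those controls mostly recover but have started to fail.

The evidence for this approach is narrow and other laboratories report mixed outcomes. Before paying for knockouts, check your top three by imaging dye entry in attached cells.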